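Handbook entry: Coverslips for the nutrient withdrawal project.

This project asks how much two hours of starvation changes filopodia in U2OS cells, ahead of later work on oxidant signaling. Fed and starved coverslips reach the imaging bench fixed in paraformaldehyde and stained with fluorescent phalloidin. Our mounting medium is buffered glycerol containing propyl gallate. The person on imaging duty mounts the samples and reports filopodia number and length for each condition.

1. Check when the cells meet the additive. In living, starved U2OS cells, 20 µM propyl gallate increases filopodia number, probably by converting superoxide into the extracellular H₂O₂ that signals their formation. A live test of oxidant dependence therefore needs catalase to remove H₂O₂, and added H₂O₂ to reproduce the response. These cells are fixed before mounting and cannot signal or grow protrusions, so the standard procedure applies.

2. Mount every coverslip in the usual propyl gallate medium. It slows bleaching, which helps keep thin filopodia visible. The mountant needs no catalase control.

3. Lower each coverslip gently and avoid sliding it, because shear can break fine protrusions.

4. Image both groups with identical settings. Unequal exposure changes how many faint filopodia you detect.

5. Code the files and record number and length separately. Coding limits scorer bias, and either measure can change without the other.

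6. Compare fed and starved means across independent experiments, since cells on one coverslip are not independent replicates. Read any difference as having arisen before fixation.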